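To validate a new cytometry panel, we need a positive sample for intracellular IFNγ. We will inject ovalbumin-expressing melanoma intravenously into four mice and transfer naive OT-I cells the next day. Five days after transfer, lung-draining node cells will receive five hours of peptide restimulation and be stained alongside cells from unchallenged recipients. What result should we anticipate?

Sampling so soon after setup can capture a passing reaction to the procedure. That misleads when the reaction is taken to represent the settled system. Established lung nodules, even small, stable ones with tumor-free nodes, can trigger CD8 cells yet generate few IFNγ producers. The strong day 1 response is probably caused by the injection. Reports are mixed, so check this before making claims about established tumors.

This proposal makes no such claim. It needs only cells that produce IFNγ, whatever prompted them, and day 1 transfer is the appropriate positive control. Expect substantial staining above the unchallenged baseline, and run it as written.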